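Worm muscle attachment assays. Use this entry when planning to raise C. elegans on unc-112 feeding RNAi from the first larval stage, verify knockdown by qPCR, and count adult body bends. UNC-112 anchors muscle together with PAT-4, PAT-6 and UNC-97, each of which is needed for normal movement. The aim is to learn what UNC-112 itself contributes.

Three partners here could each produce the same movement defect, and unc-112 qPCR sees none of them. In fly larval motor neurons, Rbp knockdown depletes several partners, including about half of unc-13 mRNA and two-thirds of active-zone Unc-13A. Worm muscle may or may not follow suit.

1. Grow the same strain, at the same stage, on control RNAi and pat-4 RNAi. These give a baseline and a benchmark for direct partner loss.
2. Measure unc-112, all three partners and an unrelated muscle transcript by efficiency-corrected qPCR against two stable references. Replicate enough to detect a 30–50% reduction, so that noise cannot pass for preservation.
3. Stain the partners at attachment sites, because protein can fall while mRNA holds.
4. Clear a partner only if its confidence intervals exclude a meaningful loss. A decrease counts whether it stems from shared regulation or stray silencing, as the muscle is short of that partner regardless.
5. If all three clear, favor UNC-112 as the explanation. If any decreases, record the movement defect as a combined perturbation.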